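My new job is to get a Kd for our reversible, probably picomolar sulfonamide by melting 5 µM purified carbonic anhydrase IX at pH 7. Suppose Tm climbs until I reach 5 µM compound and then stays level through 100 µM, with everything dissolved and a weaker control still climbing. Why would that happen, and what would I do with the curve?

Some picomolar sulfonamides do exactly this, and fitting everything understates their affinity. Slow dissociation or irreversible denaturation of the complex might explain it, but neither has been tested.

I'd take a tentative Kd by running the depletion model through just my 0 and 5 µM points. Then I'd acidify toward pH 5 until the full curve fits, remeasuring ligand-free Tm. I'd multiply each Kd by its deprotonated sulfonamide and protonated zinc-water fractions. Continued flattening or a mismatch would send me to another assay. With agreement within about twofold, I'll report the estimate.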